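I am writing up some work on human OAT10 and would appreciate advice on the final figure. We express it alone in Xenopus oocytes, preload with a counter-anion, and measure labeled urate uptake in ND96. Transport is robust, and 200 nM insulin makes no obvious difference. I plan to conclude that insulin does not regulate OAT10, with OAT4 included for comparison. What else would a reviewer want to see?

A reviewer should ask for the experiment without extracellular potassium. You are relying on the egg cell's native receptor, and a response of severalfold can disappear at the 2 mM K⁺ found in ND96. Raising potassium will not rescue it.

Express and preload as before. Keep half the cells in ND96 and wash the rest into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4. Prepare their insulin and tracer in that same solution. Try 50 nM through 1 μM for 30 minutes, then measure uptake for 60 minutes at 25°C, shortening this if it curves. Both halves need no-insulin and water-injected controls.

Plot the background-corrected difference as well as the treated-to-untreated ratio, since the switch may alter each carrier's baseline differently. Expect OAT10 to respond and OAT4 to stay flat. Keep urate as the substrate, because nicotinate uptake may not respond.

Add a phospho-Akt blot and 50 μM LY294002 with and without hormone. Describe any stimulation as a capacity seen under unphysiological conditions.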